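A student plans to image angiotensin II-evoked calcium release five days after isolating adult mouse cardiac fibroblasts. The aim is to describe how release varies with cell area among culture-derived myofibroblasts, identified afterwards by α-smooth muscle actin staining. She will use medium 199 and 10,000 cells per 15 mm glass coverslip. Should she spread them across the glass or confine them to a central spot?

The options give the cells different pasts, which can matter even under an identical stimulus. In yeast, the ADH2 promoter is strong in cells raised on ethanol, yet weak in minimal-medium cultures that reach ethanol by exhausting glucose.

Spreading gives about 60 cells/mm², far below the roughly 300 that helps preserve the fibroblast state. Within about five days such cells become myofibroblast-like, with reduced calcium release and no measurable entry. This misleads, however, only when the altered cells are taken to represent unconverted fibroblasts.

Here myofibroblasts are the intended subject, and a dense spot would supply few of them. She should spread the cells, outline them individually, and stain as planned.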